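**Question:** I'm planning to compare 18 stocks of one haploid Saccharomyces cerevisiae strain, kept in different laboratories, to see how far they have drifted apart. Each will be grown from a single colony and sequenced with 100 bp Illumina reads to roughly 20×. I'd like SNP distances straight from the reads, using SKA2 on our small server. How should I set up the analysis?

**Best answer:** Most people would worry about heterozygous sites in yeast, but your stocks are haploid, so you can set that aside.

The decision that matters is how much evidence a sequence needs before it is believed. A fixed requirement that is harmless when evidence is plentiful throws out true cases when it is sparse. HIV researchers see this when they demand 50% inhibition from an antibody: one that levels off lower is scored as inactive against viruses that it really does inhibit.

SKA2's demand, unless you change it, is five occurrences of each k-mer. With k=31, your reads provide at most 14× k-mer coverage, less after quality filtering, and a site has to pass in both stocks being compared. Bacterial alignments at 20× can lose over half their SNPs this way. For yeast that is a suspicion, but the error would make diverged stocks look interchangeable.

So choose the minimum count from your own histograms. Run `ska cov` at your chosen k, making sure to include the shallowest stocks, and inspect the fit. Use its cutoff as `--min-count` in `ska build`. I'd expect about 3, which gives around 90% recall in bacteria. Then compare distances at neighbouring thresholds, and map the reads or sequence deeper if your conclusions keep changing.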